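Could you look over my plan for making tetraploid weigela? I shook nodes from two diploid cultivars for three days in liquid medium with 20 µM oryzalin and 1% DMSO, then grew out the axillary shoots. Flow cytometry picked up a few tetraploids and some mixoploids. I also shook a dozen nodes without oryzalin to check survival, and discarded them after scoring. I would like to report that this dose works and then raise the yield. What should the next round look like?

For now, report that polyploids were recovered after treatment and that oryzalin's contribution is unknown. Shaking nodes in medium with solvent can itself yield tetraploids and mixoploids, even in axillary shoots of diploid stock. That could account for a yield of a few percent, and your survival check could not have revealed it. Evidence for this background is limited, so measure it in your own cultivars.

1. Check untreated stock shoots for existing mixoploidy.
2. Give each cultivar a concurrent control with 1% DMSO and no oryzalin, matching the shaking, duration and subcultures. Keep its shoots for ploidy testing. This is the change that matters most.
3. Make the controls as large as the treatments. Finding no polyploids in n shoots puts the 95% upper limit near 3/n, so you need about 60 screened shoots to exclude a 5% background. Start extra nodes to cover losses.
4. Test several concentrations, such as 20, 100 and 250 µM. Try two days throughout, since longer exposure tends to cost both survival and yield.
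5. Run one shoot per surviving node through the same cytometry procedure in every group. Tally tetraploids, mixoploids and octoploids separately.
6. Calculate tetraploid yield per starting node and per survivor. Subtract the control yield from each treated yield, give a confidence interval, and use Fisher's exact test for small counts. Compare deaths likewise, because shaken controls can suffer heavy, erratic losses.

Credit oryzalin only where it clearly beats the control. A yield that climbs with dose strengthens the case, while a plateau well above the control may just mean saturation.

To raise yield, also pilot ten weeks on solid medium with 5 µM trifluralin, which needs no shaking and only about 0.04% solvent. These settings may not transfer to weigela, so give the pilot a matching control and adopt whichever treatment exceeds its own control by most.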